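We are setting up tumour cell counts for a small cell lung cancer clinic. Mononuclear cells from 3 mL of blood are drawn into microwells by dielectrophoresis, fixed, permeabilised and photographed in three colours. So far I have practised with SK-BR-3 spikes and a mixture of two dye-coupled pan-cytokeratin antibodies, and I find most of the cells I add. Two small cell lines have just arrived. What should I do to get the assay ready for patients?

Build the assay around whichever new line stains more faintly. SK-BR-3 has ample cytokeratin, but where the protein is sparse your mixture may reveal just one cell in ten. Wide isoform recognition cannot guarantee brightness, so use a secondary layer to put more dye on each target.

1. Prepare PBS with 1% BSA, 0.05% Tween 20 and Fc block for room-temperature staining.
2. Apply unconjugated AE1, AE3 and CK3-6H5 for 30 minutes, titrating from 5 µg/mL, then rinse three times.
3. Apply 10 µg/mL Alexa Fluor 488 anti-mouse IgG1, roughly 1:11 CD45-PE clone 5B1 and 0.5 µg/mL DAPI for 20 minutes. Because 5B1 is IgG2a, this secondary leaves it alone.
4. Rinse three times and count DAPI-positive, cytokeratin-positive, CD45-negative cells.

Fix your cutoff against unspiked blood and wells lacking cytokeratin primaries. Then check recovery and linearity with repeated spikes of about 10, 100 and 1,000 cells per line. Finding half to two thirds of faint cells is plausible, although that expectation rests on limited cell-line evidence and may not hold in patients.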